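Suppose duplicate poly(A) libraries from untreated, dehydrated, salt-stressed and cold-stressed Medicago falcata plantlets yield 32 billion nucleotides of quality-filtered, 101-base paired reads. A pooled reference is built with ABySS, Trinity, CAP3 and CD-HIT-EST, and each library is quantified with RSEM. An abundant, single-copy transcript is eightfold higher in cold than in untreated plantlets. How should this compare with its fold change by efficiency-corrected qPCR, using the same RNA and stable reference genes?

Let's ask what this counting method relies on. It works most simply with an inbred organism and a complete reference, where each transcript appears once. Medicago falcata is outcrossing, heterozygous and sometimes tetraploid, so even a single-copy gene may assemble as several allelic contigs. CAP3 and CD-HIT-EST merge many of these, and RSEM shares reads among those remaining. If our contig receives half the reads in both conditions, its ratio is still eight. We would need strongly different allele use between treatments to shift it much, and summing the gene's contigs covers that.

Could assembly and collapsing lose genuine transcripts? They can, particularly rare ones and close paralogues. But we have about 160 million read pairs, roughly 20 million per library, and our transcript is abundant, single-copy and already recovered. Missing other transcripts changes the denominator only slightly unless they carry a large, treatment-dependent share of the reads.

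We also assume the libraries have comparable composition, since sequencing measures shares while qPCR measures against reference genes. Cold induces some abundant transcripts, but a twofold distortion would require them to take over about half the library. A shift of tens of percent is more plausible, and TMM or median-ratio normalisation largely removes it.

So we should expect qPCR to show about the same eightfold induction, or three log2 units, with roughly six- to elevenfold being ordinary agreement. With primers in sequence shared by the alleles, we have no reason to expect a substantial systematic difference.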